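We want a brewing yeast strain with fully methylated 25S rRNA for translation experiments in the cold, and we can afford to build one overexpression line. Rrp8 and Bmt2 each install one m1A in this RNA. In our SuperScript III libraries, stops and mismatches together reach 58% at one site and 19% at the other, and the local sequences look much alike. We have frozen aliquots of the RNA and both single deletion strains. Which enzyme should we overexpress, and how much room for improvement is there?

Most people would pick the enzyme for the 19% site and expect up to a fivefold gain. That could spend your only construct on a site that is already nearly full. Reverse transcriptase can read through m1A and put in the correct T, and similar local sequences do not ensure that it does so equally often. Either site could have more room, so hold off on cloning.

First, confirm how the percentages were calculated. Take a as the share of reads covering the 3′ neighbour that terminate there, and m as the share of reads covering the site that mismatch. Then use s = a + (1 − a)m. Sequence the deletion strains to verify that the signals are due to m1A, and remove their background. Provided truncated and read-through cDNAs are recovered equally, each occupancy lies somewhere from corrected s to 100%.

Next, get the measurement on which the decision rests. Digest a frozen aliquot, alongside RNA from each deletion strain, after purifying the 25S rRNA away from m1A-rich tRNA. Quantify nucleosides by LC-MS with an isotope-labelled internal standard, and multiply m1A/A by the number of adenosines in 25S. Each deletion reports the site that remains. The two values should sum to the parental value, allowing for about 10% error. If they do not, measure isolated fragments from the parent.

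The room for improvement is one minus each measured occupancy. Choose the enzyme whose site has clearly more room. If the sites agree within error, methylation gives you no reason to prefer either, and if both are nearly full, you may need no construct.

Finally, calculate s divided by occupancy for each site. These detection probabilities let you screen transformants semi-quantitatively, site by site, with an unchanged protocol. Do not substitute a slope from short oligonucleotides, which may behave differently from rRNA. Evidence on how widely detection varies is thin, so rely on your own calibration.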